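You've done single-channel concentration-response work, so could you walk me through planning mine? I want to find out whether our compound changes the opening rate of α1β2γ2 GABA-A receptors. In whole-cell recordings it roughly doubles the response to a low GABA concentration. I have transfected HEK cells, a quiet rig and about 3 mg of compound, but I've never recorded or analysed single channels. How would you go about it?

I haven't done bench work myself, but I'd compare closed times within clusters in cell-attached patches.

1. Practise with GABA alone, using coated, polished 8 to 12 MΩ pipettes at +60 mV pipette potential. Filter at 10 kHz and sample at 50 to 100 kHz.
2. Record at 10, 30, 100, 300 and 1,000 µM pipette GABA, aiming for five patches each.
3. Repeat at 30 and 1,000 µM with your effective compound concentration and matched vehicle. Freeze small aliquots, since pipette filling uses very little.
4. Fit clusters without double openings in QuB or HJCFIT, correcting for missed events.

Faster reopening at saturating GABA suggests faster opening, whereas a change only at low GABA suggests binding. Longer openings indicate slower closing. Allow a few months, and have an experienced colleague check your first fits.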